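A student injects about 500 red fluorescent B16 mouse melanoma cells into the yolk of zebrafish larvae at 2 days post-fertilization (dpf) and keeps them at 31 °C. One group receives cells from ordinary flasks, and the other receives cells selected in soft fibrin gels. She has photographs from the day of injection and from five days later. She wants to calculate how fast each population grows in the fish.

Her two photographs fall on either side of 5 to 6 dpf, an age at which B16 yolk grafts can collapse.

**1. Why can't these images give a growth rate?**

Yolk grafts may expand, stay flat, or decline, even when the cells thrive elsewhere, and two points conceal the route taken. In the B16 model at 31 °C, expect roughly 170% of starting burden by day 3, or 250% for fibrin-selected tumor-repopulating cells, followed by an abrupt fall. One rate would blend proliferation with loss. Labs get mixed results, so she must check whether her grafts peak at all.

**2. How should she repeat and analyze the experiment?**

Above all, she should image daily and pilot the yolk against the perivitelline space, using the same cells and temperature. Her time axis should show both larval age and days since injection.

Burden, B, is projected tumor area × mean fluorescence intensity, summed over primary and secondary sites. After confirming that B is proportional to known injected cell numbers, she plots 100 × B(t)/B(0). If the pilot peaks, she fixes that day for the main analysis and reports net growth, B(peak)/B(0), and persistence, B(final)/B(peak). Otherwise, she reports B(final)/B(0).

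Distant foci need their own count, because spread can continue as burden falls. To isolate vessel exit, she can inject into the pericardial cavity and divide extravasated area by total tumor area in the tail at 12 hours, before much division.

**3. What should she do if burden falls?**

She should compare vehicle with dexamethasone at a dose tolerated in the pilot. The drug prevents the drop in the B16 model, suggesting host immunity. However, its effects are broad and adaptive immunity takes weeks to mature, so rescue neither identifies the responsible cells nor proves T-cell rejection. If the fall persists, she should check drug effectiveness, larval health, and reporter loss.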